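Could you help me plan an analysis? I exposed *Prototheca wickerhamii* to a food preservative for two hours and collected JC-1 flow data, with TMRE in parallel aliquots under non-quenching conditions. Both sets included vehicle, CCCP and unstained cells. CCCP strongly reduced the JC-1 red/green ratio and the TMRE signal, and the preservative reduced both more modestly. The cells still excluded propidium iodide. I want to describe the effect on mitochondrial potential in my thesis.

You can read these data in the standard way, as evidence of depolarization. JC-1 becomes uninterpretable in this species when CCCP raises the ratio, leaves it flat or is omitted. Your CCCP lowered it, so that difficulty is absent under your conditions, and TMRE agrees while passing its own control.

1. Apply consistent single-cell gates and remove the unstained background from every channel.
2. For JC-1, divide red by green, then divide that ratio by the vehicle ratio from the same replicate. Look over the individual channels as well.
3. For TMRE, express the corrected intensity as a fraction of its matched vehicle.
4. Plot the replicates for both dyes, placing CCCP next to the preservative. Include the propidium iodide result, which argues against leaky cells as the explanation.

Then state that the preservative lowered mitochondrial membrane potential at this dose and time, as indicated by two probes that each responded correctly to uncoupling. Give the effect sizes as relative fluorescence changes, since neither dye was calibrated in millivolts.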